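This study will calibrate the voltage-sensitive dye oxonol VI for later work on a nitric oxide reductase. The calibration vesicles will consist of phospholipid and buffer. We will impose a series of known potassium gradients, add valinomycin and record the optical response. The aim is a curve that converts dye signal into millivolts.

Ionophore side effects matter when enzyme rates are compared before and after uncoupling. On limited evidence, valinomycin slows one quinol-dependent NO reductase in detergent, although inhibition in liposomes is not established. Our calibration vesicles contain no enzyme, and no turnover is measured, so an enzyme inhibition control has nothing to test.

We will calculate each potential, inside relative to outside, as (RT/F) ln([K⁺]out/[K⁺]in), plot the dye response against it, and fit the standard curve. Valinomycin will be used as planned.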